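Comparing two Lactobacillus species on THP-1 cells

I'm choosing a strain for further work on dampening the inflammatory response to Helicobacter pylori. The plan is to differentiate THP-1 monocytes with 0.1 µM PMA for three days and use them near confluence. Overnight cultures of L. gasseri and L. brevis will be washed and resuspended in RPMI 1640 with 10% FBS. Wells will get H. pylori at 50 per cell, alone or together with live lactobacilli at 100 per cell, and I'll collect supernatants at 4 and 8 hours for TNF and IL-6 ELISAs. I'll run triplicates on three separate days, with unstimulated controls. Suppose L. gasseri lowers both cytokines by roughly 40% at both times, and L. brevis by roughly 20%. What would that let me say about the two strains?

Let's begin with what the ELISA sees, which is cytokine accumulated in the medium. If neither strain had any regulatory effect, we could still get less cytokine by losing macrophages. Live lactobacilli make lactic acid, and homofermentative L. gasseri could make more than heterofermentative L. brevis, giving the same ranking.

How much acid would we need? Washing removes what accumulated overnight, and RPMI contains about 24 mM bicarbonate. At ordinary well volumes we have roughly tens of millions to a hundred million lactobacilli per millilitre, which might add a few millimolar acid by four hours. In a CO2 incubator, that should shift the pH by a few tenths at most, well short of killing 40% of the macrophages. Acid could matter more by eight hours, but then we would expect suppression to deepen with time. An effect that is already present at four hours and stays steady argues against progressive toxicity. Checking final pH and cell viability would confirm this cheaply.

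The lactobacilli might also reduce H. pylori attachment or activity, so that the macrophages receive less stimulus. That is plausible, but it would still dampen the response to H. pylori, which is what we are selecting for. It limits what we can say about mechanism without undoing the comparison.

So, provided the gap holds across the three days, we can say that both strains reduce H. pylori-induced TNF and IL-6 release from THP-1 macrophages, and that this L. gasseri strain gives about twice the reduction at the same dose. We should take L. gasseri forward. The conclusion applies to these two strains rather than their whole species, and the next experiment can ask whether it acts on the macrophage or on H. pylori.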